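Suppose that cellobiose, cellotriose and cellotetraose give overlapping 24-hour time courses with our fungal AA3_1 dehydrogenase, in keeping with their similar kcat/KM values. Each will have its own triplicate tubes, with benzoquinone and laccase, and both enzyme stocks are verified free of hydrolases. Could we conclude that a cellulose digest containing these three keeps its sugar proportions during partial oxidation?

A referee's first thought would be stray cellulase shortening the chains, which your clean stocks rule out. What remains is the step from substrates tested apart to substrates offered together. Two kinds of evidence can agree and still both miss a behaviour, if both omit the condition under which it appears.

Your constants and curves both omit competition. For one enzyme of this subfamily, both look alike across these sugars, yet cellotetraose goes fastest in a mixture. The cause is unknown and the evidence limited, but your supposedly unchanged digest could become poorer in its longest chain.

You could conclude only that the sugars react similarly alone, adding that longer chains may still be consumed first when mixed. To say more, oxidize the digest with the intended acceptor system, and quantify each sugar and acid chromatographically while conversion is partial, say at 1, 3 and 7 hours. From the fractions converted, calculate ln(1 − fA)/ln(1 − fB) for each pair. Claim preserved proportions only if those values stay close to one, with suitably narrow uncertainties.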